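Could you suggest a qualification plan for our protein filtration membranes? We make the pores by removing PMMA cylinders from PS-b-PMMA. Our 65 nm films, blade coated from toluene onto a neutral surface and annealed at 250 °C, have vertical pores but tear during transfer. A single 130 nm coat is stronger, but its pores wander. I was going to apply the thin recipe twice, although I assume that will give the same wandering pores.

Try it, because your thick single coat may be a poor guide. Blade coating can leave the first layer intact. On heating, each layer apparently forms domains before chains mix across the boundary, and those domains slow further mixing. Your 65 nm film is therefore the better starting point. The working prediction is two vertically ordered layers that line up and fuse.

First, measure thickness after each pass. Adjust concentration, speed or solvent until the coats roughly add to 130 nm, since dissolving the first should weaken the effect.

Next, anneal double coats beside single 130 nm coats. Quench pairs below the glass transition at about 5, 60, 300 and 1200 seconds. A difference that lasts suggests a kinetically trapped structure.

Then check the joining, which matters most for a filter. Infiltrate the PMMA with metal oxide, remove the polymer, and look for unbroken columns in cross-section. A top view cannot reveal dead ends.

The evidence is qualitative, and a buried boundary differs from your neutral surface, so confirm continuity before making a batch.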